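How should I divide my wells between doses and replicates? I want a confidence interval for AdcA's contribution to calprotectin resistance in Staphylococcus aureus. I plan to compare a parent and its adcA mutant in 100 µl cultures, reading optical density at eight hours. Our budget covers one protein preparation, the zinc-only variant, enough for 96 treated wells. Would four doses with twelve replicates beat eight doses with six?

Either layout estimates the effect of a natural agent from an altered one. Making an agent more selective can shift the burden among the systems that resist it, and replication only tightens the interval around that shifted value.

Your variant no longer captures manganese or ferrous iron. Those metals appear to obstruct zinc uptake by Cnt, the broad-spectrum metallophore system on which an adcA mutant depends. That explanation is inferred, but the mutant can fall behind with the variant while matching its parent with native protein. You risk a precise overestimate, and there is too little evidence across strains and doses to correct it afterwards.

Spend your one preparation on wild-type calprotectin, since the variant can't be treated as a weaker dose of it. Then take eight doses, running from no inhibition to strong inhibition of the parent, with six independent cultures per strain. Give each culture a no-protein well. After subtracting blanks, calculate R as treated over untreated density, and put your interval on 1 − R(mutant)/R(parent) at each dose, accepting that with wild-type protein it may well include zero.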